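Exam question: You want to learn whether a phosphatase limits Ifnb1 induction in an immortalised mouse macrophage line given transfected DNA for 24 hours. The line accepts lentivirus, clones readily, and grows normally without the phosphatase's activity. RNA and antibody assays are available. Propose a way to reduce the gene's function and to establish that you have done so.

Model answer: Loss of viability would be the common concern, but these cells grow normally without the enzyme's activity.

What matters more is that the suppression must last through a long, disruptive treatment. Any method that leaves a gene intact and merely holds down its output could lose its grip, bringing test and control cells together. A hairpin that faltered here would make the phosphatase look less important than it is.

In breast cancer cells, poly(dA:dT) can restore an shRNA-silenced mRNA within a day while leaving control levels unchanged. The cause is unknown, so in macrophages this is only a suspicion.

Since the line clones readily, I would make several independent knockouts and confirm loss of protein. If I used shRNA for speed, I would prepare control and knockdown cells with and without DNA, and measure the phosphatase at harvest in all four. Depletion should be as deep in stimulated samples as in mock ones. If it had faded, I would set aside any null and rely on the knockouts.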